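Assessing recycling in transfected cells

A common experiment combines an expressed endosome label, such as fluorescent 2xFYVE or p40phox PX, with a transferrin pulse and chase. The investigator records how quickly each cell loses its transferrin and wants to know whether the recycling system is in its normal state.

Image Rab11a and transferrin before calling the system intact. These labels sequester PI3P and, like Vps34 inhibitors, can disperse the pericentriolar compartment without slowing release. After 45 minutes of transferrin loading, examine confocal stacks for a cargo-filled Rab11a cluster beside the γ-tubulin-stained centrosome. Compare untransfected, tag-only and non-binding mutant controls with cells across the whole expression range, because dim cells can also be affected. Scattered Rab11a that is separate from transferrin indicates disruption. The probe evidence is mainly qualitative and comes from fibroblasts, so check each new cell type.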